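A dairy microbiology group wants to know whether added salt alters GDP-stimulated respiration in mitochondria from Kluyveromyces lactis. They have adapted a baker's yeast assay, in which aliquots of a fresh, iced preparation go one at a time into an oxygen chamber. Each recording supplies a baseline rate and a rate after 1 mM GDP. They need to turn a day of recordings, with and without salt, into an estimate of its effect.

Most people would randomize three control and three treated aliquots and compare the means. To see how that can fail, consider what each recording contains.

Nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and phosphorylating that ADP speeds oxygen uptake. Define the response as the rate after GDP minus the same recording's baseline. In baker's yeast, it can take a large value, F, once, and then a smaller value, P, for hours.

If salt does nothing and the first recording falls among n controls, then:

Control mean = P + (F − P)/n

Treated mean = P

Apparent inhibition = (F − P)/[F + (n − 1)P]

With F near 5P and n = 3, this is 4/7, or almost 60%. If salt goes first, it instead seems to more than double the response. Every possible order puts F in one group, so no order removes the error within a preparation. F must be kept out of both groups, and P must be shown to be steady. The procedure follows from those requirements.

1. Prepare medium with 2 mM magnesium and 10 mM phosphate, free of phosphorylation inhibitors. Add 2 mM ATP ahead of 5 mM succinate.
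2. Measure F in an untreated aliquot, designated beforehand for separate reporting. Time all recordings from isolation.
3. From 15–30 minutes later, record vehicle responses until two in a row agree within normal measurement error. These establish P.
4. Interleave salt and vehicle in balanced order, with enough repeats for the scatter around P. Estimate the effect as the difference between these two means.
5. Record vehicle once more to verify that P has not moved.

The fivefold ratio comes from one baker's yeast strain in one laboratory, and its cause is untested. K. lactis may behave differently, so first run vehicle-only series on a few isolations to learn whether F exceeds P at all.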